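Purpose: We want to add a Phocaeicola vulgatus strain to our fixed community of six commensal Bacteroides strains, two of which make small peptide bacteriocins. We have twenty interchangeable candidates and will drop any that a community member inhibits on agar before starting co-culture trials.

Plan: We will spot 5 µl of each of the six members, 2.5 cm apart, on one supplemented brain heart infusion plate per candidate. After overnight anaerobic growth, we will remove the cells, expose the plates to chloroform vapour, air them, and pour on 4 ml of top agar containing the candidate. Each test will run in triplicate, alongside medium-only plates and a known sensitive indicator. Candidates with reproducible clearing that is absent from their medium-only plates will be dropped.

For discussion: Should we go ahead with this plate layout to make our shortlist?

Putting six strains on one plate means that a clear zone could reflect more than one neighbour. Do we need to know where the activity came from? We would if we were assigning a bacteriocin to its producer or choosing a member to remove. We have not measured how these peptides move on an overlaid plate, so position alone would be uncertain evidence for either purpose. But our community is fixed, and the candidate must live with all six members. Inhibition by any one of them, or by several together, is enough to drop it, whatever the shape or location of the clearing.

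What we do need is to tell inhibition from a failed lawn. Residual chloroform or poor top agar should also affect the medium-only plates, and a pouring accident is unlikely to recur in triplicate. The sensitive indicator will show whether detectable activity was present. Losing an occasional usable strain costs little when we have twenty interchangeable candidates.

We should go ahead with the shared layout, score reproducible clearing anywhere on the plate, and take the remaining candidates into co-culture.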